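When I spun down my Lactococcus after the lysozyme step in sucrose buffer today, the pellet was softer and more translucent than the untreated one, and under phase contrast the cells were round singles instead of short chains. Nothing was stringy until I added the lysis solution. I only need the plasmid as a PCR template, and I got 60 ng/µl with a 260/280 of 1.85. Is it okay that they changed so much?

Yes, that is exactly what a good lysozyme treatment looks like. Digesting the wall separates the chains and lets the cells round up into protoplasts or spheroplasts, which make a softer, more translucent pellet. The sucrose kept them intact until you added the lysis solution, which is why the stringiness from released DNA appeared only then.

Your yield and purity are both fine for PCR. Dilute a little about 1:50 in water or 10 mM Tris and use 1 µl, roughly 1 ng, per reaction. The rest will keep at −20°C.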